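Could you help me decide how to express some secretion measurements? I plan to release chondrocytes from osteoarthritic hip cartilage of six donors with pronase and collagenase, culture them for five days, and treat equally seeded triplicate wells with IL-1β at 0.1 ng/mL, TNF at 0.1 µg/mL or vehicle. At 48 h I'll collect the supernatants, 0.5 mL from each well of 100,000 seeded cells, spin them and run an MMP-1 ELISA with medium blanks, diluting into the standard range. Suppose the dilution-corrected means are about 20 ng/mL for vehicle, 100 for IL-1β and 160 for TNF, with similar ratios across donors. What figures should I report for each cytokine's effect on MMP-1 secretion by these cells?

Since the wells have equal volumes and seeding, the concentrations can be compared directly, provided cell numbers stay broadly similar. Could the cytokines kill enough cells to distort that? The IL-1β dose is low, and although the TNF dose is high, TNF alone generally kills few primary chondrocytes in 48 h. MMP-1 is also secreted as it is made, with little stored, so dying cells could not release enough to explain five- to eightfold rises. Modest cell loss would only make the stimulation per cell slightly larger than measured.

Average the triplicates, calculate each donor's ratio to its own vehicle, and give the geometric mean with a 95% confidence interval, using n = 6 and paired tests on log values. Your concentrations of 20, 100 and 160 ng/mL correspond to 10, 50 and 80 ng per 100,000 seeded cells over 48 h for vehicle, IL-1β and TNF respectively.

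Alongside those amounts, report that MMP-1 secretion rose about fivefold with IL-1β at 0.1 ng/mL and about eightfold with TNF at 0.1 µg/mL.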